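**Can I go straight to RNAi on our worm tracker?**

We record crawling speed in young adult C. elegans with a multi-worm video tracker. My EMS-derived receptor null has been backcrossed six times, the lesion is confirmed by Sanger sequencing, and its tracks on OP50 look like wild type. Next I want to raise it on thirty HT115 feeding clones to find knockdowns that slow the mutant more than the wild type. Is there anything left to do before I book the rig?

**Accepted answer**

Yes. Check that your line behaves like an independently made null on pure empty-vector HT115.

An unrelated EMS mutation may do almost nothing on OP50 yet badly impair worms on HT115, with no knockdown involved. The background mutation in RB2355 is like this. It affects the copper importer CHCA-1, without which HT115-fed worms grow slowly and move less. Your tracker would credit that to the receptor.

Six backcrosses are no guarantee. A passenger at recombination fraction r survives n selected meioses with probability (1 − r)^n, which is about three chances in four at 5 cM.

1. Obtain a second null, preferably by CRISPR in your own wild type.
2. Raise both mutants and wild type from bleached eggs on each food. Bleaching matters because a lawn with just 1% OP50 can conceal the problem.
3. Record time to mid-L4 for three replicates of more than 50 worms, allowing five days or longer. Then track adults matched by stage. A defect confined to the EMS line implicates its background.
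4. In that case, switch alleles, or outcross again and retest several homozygous lines on pure HT115 with siblings on OP50. Accept only lines matching the second null. If all remain slow, the passenger may be linked.
5. For a stubborn delay, test 10 µM copper chloride as a diagnostic only. Recovery points to copper shortage, but naming the gene takes mapping, sequencing and transgenic rescue. Then pick recombinants by genotyping both loci.
6. Set the recording age last. Measure each knockdown against that genotype's empty-vector plates, and repeat hits with the second null.

This advice rests on a single gene in a single stock, so your line may well pass. If both nulls slow down and restoring the receptor rescues them, you have a real diet-dependent phenotype.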